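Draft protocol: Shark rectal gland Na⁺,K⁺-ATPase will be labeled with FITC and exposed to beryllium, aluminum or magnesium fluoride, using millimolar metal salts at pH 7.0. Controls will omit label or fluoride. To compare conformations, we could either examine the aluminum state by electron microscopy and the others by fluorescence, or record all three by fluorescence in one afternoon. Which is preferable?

Comments: The quicker design relies on an indirect signal working equally well under every treatment. When a treatment impairs signal production, the loss gets blamed on the target. Cell biologists meet this when MG132, given to stop a protein's destruction, inexplicably lowers its messenger RNA, so that the blot no longer reports turnover.

Here the vulnerable step is light emission. Aluminum fluoride causes strong, seemingly nonspecific FITC quenching on the gastric pump, and might likewise counterfeit a separate conformation in yours. Neither control holds both dye and complex, so neither would catch it. Take the first design.

1. Form true E2P phosphoenzyme as the reference, trying 5 mM MgCl₂ with 5 mM phosphate.
2. Compare the beryllium and magnesium fluoride responses with it, in sign and size.
3. Test each complete mixture on free dye and denatured labeled membranes, watching pH.
4. Keep aluminum to microscopy unless it leaves both unchanged at a fully inhibitory dose.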